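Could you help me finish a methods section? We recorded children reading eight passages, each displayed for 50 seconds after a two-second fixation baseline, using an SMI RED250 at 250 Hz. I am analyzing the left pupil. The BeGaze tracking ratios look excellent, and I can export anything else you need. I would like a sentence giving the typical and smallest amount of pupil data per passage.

You will need the raw samples for that sentence. SMI's ratio forgives anything labeled a blink, and there seems to be no ceiling on how long a blink can be. If a child leans partly out of view, a passage could still earn 98% with over a third of the left pupil trace gone.

Export timestamps, diameters and event labels for each eye. In the untouched left-eye data, count rows where diameter exceeds zero and the label is not blink. That count over 250 is your measured seconds, and those seconds over 50 are your coverage.

Next, drop passages with any blink beyond five seconds, and look for low coverage among the rest. Be stricter with baselines, requiring 200 good samples and no blink beyond half a second. Remove 100 ms on both sides of blinks, finish cleaning, and recount for usable seconds. Report median and minimum measured and usable time, with exclusions by rule.

Evidence for these cutoffs is slim, so adapt them to your children's data. Wherever coverage and ratio disagree, inspect both eyes' traces for long or one-eyed gaps.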